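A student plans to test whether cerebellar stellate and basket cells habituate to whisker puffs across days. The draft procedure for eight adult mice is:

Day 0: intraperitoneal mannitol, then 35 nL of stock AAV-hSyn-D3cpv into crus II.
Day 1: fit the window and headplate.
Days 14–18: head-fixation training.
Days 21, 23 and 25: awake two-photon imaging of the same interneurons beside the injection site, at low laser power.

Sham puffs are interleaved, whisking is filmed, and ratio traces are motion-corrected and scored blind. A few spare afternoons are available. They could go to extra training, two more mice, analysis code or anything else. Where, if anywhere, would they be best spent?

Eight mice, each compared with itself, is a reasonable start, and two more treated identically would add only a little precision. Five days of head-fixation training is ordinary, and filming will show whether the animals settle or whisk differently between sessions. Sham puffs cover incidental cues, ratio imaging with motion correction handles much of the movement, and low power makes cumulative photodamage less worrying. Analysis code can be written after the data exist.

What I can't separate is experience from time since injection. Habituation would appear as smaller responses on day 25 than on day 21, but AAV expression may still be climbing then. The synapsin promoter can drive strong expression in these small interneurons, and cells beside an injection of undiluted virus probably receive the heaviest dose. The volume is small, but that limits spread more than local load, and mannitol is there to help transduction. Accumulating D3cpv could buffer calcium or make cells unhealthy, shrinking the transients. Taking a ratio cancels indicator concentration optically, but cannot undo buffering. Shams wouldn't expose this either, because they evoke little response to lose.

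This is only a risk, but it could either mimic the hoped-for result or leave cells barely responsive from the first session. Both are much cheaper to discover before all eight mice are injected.

To discover them, I need to know when to start looking, and the plan cannot tell me how soon a heavy load becomes harmful. That part is empirical. With this vector, interneurons near the injection can be bright after only three or four days and develop beaded axons at roughly twelve days with mannitol, dying soon afterwards. The evidence is thin and another batch may differ, but there is a real risk that the intended cells will be gone before training ends.

The afternoons are best spent following two identically prepared mice from day 3, with structural stacks every other day for two weeks. I'd track individual cells and note the first beading, swelling or loss, then require the cohort to finish two to three days before that point. Unless the pilot shows a different window, the student should replace days 21, 23 and 25 with days 5, 7 and 9. An earlier headplate surgery would allow all five training days to take place before the injection.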